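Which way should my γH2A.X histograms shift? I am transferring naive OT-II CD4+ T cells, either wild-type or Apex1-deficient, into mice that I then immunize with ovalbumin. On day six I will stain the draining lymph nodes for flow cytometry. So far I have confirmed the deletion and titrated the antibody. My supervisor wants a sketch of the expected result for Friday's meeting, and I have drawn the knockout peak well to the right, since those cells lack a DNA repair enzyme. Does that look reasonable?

The enzyme you deleted is the one that cuts DNA at abasic sites, so draw the knockout peak to the left of wild type.

γH2A.X marks kinase signaling at breaks and stressed replication forks. An uncut abasic site has an intact backbone, so losing Apex1 plausibly removes a source of signal while lesions pile up. Meanwhile, your wild-type cells will be dividing rapidly, which makes healthy T cells very bright. The knockouts divide poorly and die more often, and you should not count on fork collapse to make up the difference.

I would run it this way.

1. Stain naive and activated wild-type cells to see how much signal normal proliferation produces.
2. Mix congenically marked wild-type and knockout cells 1:1, label them with a division dye, and transfer them together.
3. On day six, divide knockout intensity by wild-type intensity within each mouse. Expect a ratio below one, with fewer knockout divisions.
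4. Compare again at matched division number and DNA content. A gap that closes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
5. On day four or five, sort by genotype and division, then measure abasic sites with an aldehyde-reactive probe. The knockout excess should be greatest beyond two divisions.
6. Around day five, stain for cleaved caspase-3 and annexin V. Dim γH2A.X with many lesions and more apoptosis means repair has failed.
7. Put Apex1 back. Full-length and redox-dead versions should restore division and clear lesions, whereas the endonuclease-dead version should not.

The evidence is limited, other labs report mixed results, and the roles of lost cutting, slow cycling and selective death remain unseparated. Check the direction in your first cohort, and do not assume it applies to other cell types, drug treatments or later repair defects.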